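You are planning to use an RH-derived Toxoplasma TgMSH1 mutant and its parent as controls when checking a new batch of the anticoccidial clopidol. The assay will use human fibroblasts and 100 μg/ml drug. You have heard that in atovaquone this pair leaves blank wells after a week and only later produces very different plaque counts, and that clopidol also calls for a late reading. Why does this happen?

Blank wells can contain living parasites. In atovaquone, neither strain makes plaques by days 5–7, but the mutant has severalfold higher survival at day 12. Day 12 separates the pair in 100 μg/ml clopidol as well. In all likelihood the survivors keep dividing at a crawl and need longer to clear a visible patch, although they might be sitting idle until the drug loses strength.

If your treated wells look empty, do not discard them or record complete killing. Search a spare well at high magnification for clusters of healthy vacuoles, and continue incubating with the clopidol on. Keep solvent wells on their own plate as a safeguard against merged plaques, and fix them while they are countable.

At about day 12, fix both treated strains with 100% methanol and stain with crystal violet. Work out 100 × plaques in drug / plaques in solvent, and note both fixation days. Some parental plaques need not mean a bad batch. Accept the controls as working if the mutant's survival is clearly above the parent's at that reading.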